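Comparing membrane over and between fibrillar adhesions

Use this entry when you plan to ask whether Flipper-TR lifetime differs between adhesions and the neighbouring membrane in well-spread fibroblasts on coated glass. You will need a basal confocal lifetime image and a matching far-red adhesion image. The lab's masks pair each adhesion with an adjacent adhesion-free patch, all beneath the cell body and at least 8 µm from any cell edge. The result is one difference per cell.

The natural first choice, subtracting one patch's lifetime from its partner's, works here. Such comparisons can mislead when they include the cell's outer 1–2 µm, which reads high even without protrusion, but these patches lie well inside it.

1. Average each patch as Σ(nτ)/Σn, using photon counts n and mean arrival times τ, so that dim pixels carry less weight.
2. Subtract each neighbouring patch from its adhesion, to keep the comparison local.
3. Average those differences within each cell, since cells are the units compared, and report that value.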